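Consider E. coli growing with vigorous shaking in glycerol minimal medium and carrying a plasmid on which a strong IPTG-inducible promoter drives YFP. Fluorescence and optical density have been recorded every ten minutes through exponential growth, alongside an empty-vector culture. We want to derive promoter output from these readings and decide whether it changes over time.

Let c be fluorescence/OD minus the empty-vector ratio. Production p adds signal, while growth μ and decay k remove it, so dc/dt = p − (μ + k)c. With s the slope of ln(c) against time, net production is c(μ + s).

This can misrepresent the promoter when EcFbFP or PpFbFP is strongly expressed in minimal medium, because of degradation and possibly flavin shortage. Here the reporter is YFP, which is stable and needs no flavin. Therefore, fit μ from ln(OD) and read c(μ + s) as promoter output, as usual.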